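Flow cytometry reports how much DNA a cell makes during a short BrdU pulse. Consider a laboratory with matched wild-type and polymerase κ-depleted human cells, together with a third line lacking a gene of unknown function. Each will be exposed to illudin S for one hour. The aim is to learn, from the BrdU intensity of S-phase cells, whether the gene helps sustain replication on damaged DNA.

Allow about three hours in drug-free medium before giving the BrdU pulse. In tolerance-deficient cells, synthesis continues to fall long after illudin S is removed, probably because adducts form only once the drug has been reduced. A single pulse at washout can therefore make all three lines look alike.

Pulse one dish of each line before treatment as a baseline. Treat parallel dishes, wash, wait, and then pulse for the same duration. Divide the median S-phase BrdU signal by its baseline value. Vehicle dishes on the same schedule should remain near one. Treated wild type may also change little, so rely on the depleted line to confirm drug activity.

The best interval is not firmly known. Test zero, one and three hours, and select the shortest that clearly resolves the depleted line from wild type. By about six hours, fork collapse may contribute.

Any follow-up on fibers needs the same delay, with CldU before the drug and IdU after the wait, even though this separates the tracks.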